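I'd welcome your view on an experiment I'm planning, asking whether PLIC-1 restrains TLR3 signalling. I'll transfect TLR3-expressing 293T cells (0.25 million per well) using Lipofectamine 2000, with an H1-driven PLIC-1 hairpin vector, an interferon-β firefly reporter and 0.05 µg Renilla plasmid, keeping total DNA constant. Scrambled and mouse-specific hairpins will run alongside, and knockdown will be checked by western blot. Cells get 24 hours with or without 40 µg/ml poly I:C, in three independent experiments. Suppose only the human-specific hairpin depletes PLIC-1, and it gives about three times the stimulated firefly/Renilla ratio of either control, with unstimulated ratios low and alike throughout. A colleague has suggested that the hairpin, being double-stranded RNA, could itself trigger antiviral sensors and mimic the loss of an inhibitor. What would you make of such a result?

Your colleague's idea is worth following from the cell's side. It first takes up lipid and plasmid, then transcribes a short hairpin in the nucleus, exports it and dices it, and gradually loses PLIC-1. It then meets poly I:C in the medium, which reaches TLR3 in endosomes. The hairpin is made on the other side of that membrane, and its stem is too short to activate TLR3, MDA5 or PKR efficiently. A polymerase III transcript can carry a 5′ triphosphate that RIG-I recognises, so some sensing is possible.

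If that were driving your result, however, the cells would have been responding throughout the wait, and the interferon-β reporter should be raised without poly I:C. It is low and alike throughout. The scrambled and mouse-specific controls also expose cells to the same lipid, DNA load and type of RNA. To explain a threefold difference, the human hairpin would need to prime the response strongly, in a sequence-specific way, while leaving no trace at baseline. That is possible, but unlikely.

The other risk is an ordinary off-target effect, since one active sequence can also repress unrelated transcripts. Your controls cannot exclude this, but it requires an accidental target that substantially affects this very pathway, whereas you have confirmed depletion of the intended protein. A second independent hairpin or rescue with hairpin-resistant PLIC-1 would close that gap for publication.

I would read the result as good evidence that PLIC-1 restrains poly I:C-induced TLR3 signalling to the interferon-β promoter in these cells, with its depletion raising the response about threefold. The extra signal depends on stimulation and tracks the knockdown, as expected when an inhibitor is removed. Antiviral sensing of the hairpin is a poor explanation for that pattern, and I would go ahead as planned.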